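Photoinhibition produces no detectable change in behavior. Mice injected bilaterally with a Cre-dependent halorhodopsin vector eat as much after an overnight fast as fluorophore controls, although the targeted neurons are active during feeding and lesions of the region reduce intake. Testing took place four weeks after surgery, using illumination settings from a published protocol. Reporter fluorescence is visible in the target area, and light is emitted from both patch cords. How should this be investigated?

The likeliest explanation is inadequate silencing, since fluorescence and visible light do not establish inhibition.

Measure output through a matching implant, aiming for about 10 mW per side at 560 to 595 nm. Then check that both fiber tips lie within roughly 0.5 mm of expressing cells, adjusting coordinates if necessary. Confirm suppression over the full illumination period, ideally with an optrode, or less directly with Fos. Halorhodopsin weakens over minutes, so fading calls for shorter, feeding-triggered epochs, stGtACR2 or hM4Di.

If silencing works, retest after a milder fast, because strong hunger can mask an effect, and measure intake during illumination.

A persistent null would suggest these neurons are dispensable here. Activity does not establish necessity, and lesions also destroy neighboring cells.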